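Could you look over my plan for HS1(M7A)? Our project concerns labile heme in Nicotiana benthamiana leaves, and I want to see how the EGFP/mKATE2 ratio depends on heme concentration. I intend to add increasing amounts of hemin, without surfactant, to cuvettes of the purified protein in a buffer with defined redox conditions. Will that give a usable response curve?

Yes. Hemin gives no detectable response when N. benthamiana leaf discs are bathed in it without surfactant, although labs differ and each should check its own tissue. In leaves, you would raise heme with 5-aminolevulinic acid and lower it with gabaculine. Your protein is purified, so there is no barrier to cross and no cell to remove the hemin.

Prepare fresh hemin, keep redox conditions constant, and include a vehicle blank. Let each addition equilibrate, read both channels, and plot the ratio against concentration. Go ahead with the titration.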